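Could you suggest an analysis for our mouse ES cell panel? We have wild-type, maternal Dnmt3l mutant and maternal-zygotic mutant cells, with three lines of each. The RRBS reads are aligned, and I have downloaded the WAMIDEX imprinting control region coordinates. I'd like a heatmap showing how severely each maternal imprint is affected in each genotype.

Check the coordinates against your reads before building the heatmap. A catalogue can break one region into pieces or end it early, so a simple overlap may drop most of a locus's affected CpGs.

1. Test genome-wide, requiring 20 or more reads in every sample, a change of at least 25 percentage points and q ≤ 0.01.
2. Display all covered CpGs at each locus, including nonsignificant sites, spaces between intervals and 1–2 kb flanks.
3. Find runs that are roughly half methylated in wild type and largely unmethylated across the maternal-only lines. The combined mutant is a poorer guide because zygotic DNMT3L loss lowers methylation at many nonimprinted sites.
4. Bridge gaps and lengthen intervals only as far as those runs continue.
5. Using identical boundaries for all nine lines, average 100 × methylated reads / total reads over every CpG passing the depth filter.

List each change with its old and new scores and CpG counts. Wild type should stay around 50%. Drawing and scoring regions in the same lines can exaggerate loss, so confirm key changes in independent ones.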